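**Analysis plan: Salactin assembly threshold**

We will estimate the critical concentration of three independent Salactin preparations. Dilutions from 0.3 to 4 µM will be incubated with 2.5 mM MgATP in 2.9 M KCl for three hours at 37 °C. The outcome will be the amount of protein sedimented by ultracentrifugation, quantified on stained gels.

The reactions need no additive. Salactin's signal can go missing in right-angle scattering, which is why that assay uses 17.6% PEG 8000. Our readout is sedimentation, and Salactin pellets with ATP in this buffer without PEG.

Samples will therefore be spun as planned, at 436,000 × g for 30 minutes at 37 °C. For each preparation, we will plot pelleted against total protein, fit the rising portion and take the horizontal intercept as the apparent critical concentration. We will report the mean and range of these PEG-free estimates.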